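A quartz crystal microbalance characterises bound particles by dividing energy loss by frequency shift, which should cancel the amount bound. For tethered particles, however, the frequency shift grows faster with coverage than the loss does, so samples that bind more seem less dissipative.

Western blots likewise divide phosphorylated protein by total protein. The inhibitor CHIR99021 can lower total GSK3β, raising the ratio without adding any phosphorylated protein. In both methods, the correction itself creates a difference.

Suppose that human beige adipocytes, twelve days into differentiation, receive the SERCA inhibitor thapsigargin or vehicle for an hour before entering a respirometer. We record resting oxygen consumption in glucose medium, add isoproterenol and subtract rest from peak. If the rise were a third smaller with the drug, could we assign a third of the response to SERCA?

The resting rate is our correction, and like total GSK3β it is measured after treatment. Although it is subtracted instead of divided, any increase in it still shrinks the answer. Thapsigargin can raise resting respiration in UCP1-knockout mouse brown adipocytes without changing the peak. If beige cells do likewise, the missing third could be entirely false, so this design cannot establish dependence.

Repeat the run with three readings: untreated, after an hour of drug or vehicle, and at the isoproterenol peak. The first two reveal whether these cells shift. Measure each peak from the untreated rate, without subtracting inhibitor-only wells, which would restore the error. Infer dependence only if this total rise is smaller with thapsigargin and toxicity has been excluded.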